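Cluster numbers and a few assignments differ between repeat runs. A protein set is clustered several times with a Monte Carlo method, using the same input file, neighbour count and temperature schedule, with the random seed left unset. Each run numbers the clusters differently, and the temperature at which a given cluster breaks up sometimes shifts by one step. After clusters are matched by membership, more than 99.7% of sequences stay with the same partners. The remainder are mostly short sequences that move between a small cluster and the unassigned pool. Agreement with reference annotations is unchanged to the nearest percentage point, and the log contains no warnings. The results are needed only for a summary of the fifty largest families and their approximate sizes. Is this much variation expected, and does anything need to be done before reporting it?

Yes, this much variation is expected, and nothing needs fixing. With the seed unset, each run uses different random numbers. Cluster numbers are arbitrary labels, and a cluster whose transition lies between two temperature steps can break up at either one. Short sequences tend to have few, weak links, so they are the likeliest to drift in and out of the unassigned pool. With more than 99.7% of sequences keeping their partners and annotation agreement unchanged, the results are amply stable for a summary of the largest families.

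Choose one run and take all the figures from it. Name the families by annotation or a representative sequence, since the cluster numbers will not carry over, and round the sizes. Families of nearly equal size may swap ranks, including at fiftieth place, which the existing repeats will show at a glance.

In the methods, give the software version, neighbour count, temperature schedule and the temperature or rule used to select clusters. One sentence covers the variation, for example: "Across independent runs, more than 99.7% of sequences retained the same cluster partners, and agreement with reference annotations was unchanged to the nearest percentage point."

Archive the membership file from the reported run, and set and record a seed in future so that the output can be regenerated. There is no need to rerun this analysis.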